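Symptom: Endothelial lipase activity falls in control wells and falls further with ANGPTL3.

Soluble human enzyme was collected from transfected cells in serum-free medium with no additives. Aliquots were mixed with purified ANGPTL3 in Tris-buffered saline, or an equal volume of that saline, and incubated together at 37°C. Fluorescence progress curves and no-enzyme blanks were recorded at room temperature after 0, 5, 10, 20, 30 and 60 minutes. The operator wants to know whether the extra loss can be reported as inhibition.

Soluble endothelial lipase loses activity by itself at 37°C, and heparin can accelerate that loss. Limited evidence suggests that 1 U/ml shortens the half-life by roughly 40%. When heparin is added to some samples, or carried over unequally from harvesting, those samples need their own baseline to keep faster decay from passing as inhibition.

Here the enzyme was collected without additives, and only protein and saline went in afterward. No heparin was introduced, so the existing buffer control is the right baseline. Analyze the plate in the ordinary way.

1. Fit the linear portion of each progress curve and subtract the slope of the no-enzyme blank. Use this net slope as the activity.
2. Set aside time points at which the control is close to background, since ratios of very small rates are unreliable.
3. For each remaining time, calculate inhibition as 1 − (ANGPTL3 activity / buffer control activity). Use the control incubated for that same length of time, which accounts for spontaneous loss.
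4. To describe the kinetics, plot ln(activity) against incubation time for both conditions, again leaving out readings near background. The half-life is −ln(2)/slope. Where the points do not follow a line, interpolate when activity reaches half its initial value.
5. Make comparisons within each enzyme preparation, then summarize the inhibition and its variation across replicates.

The declining control is expected. Losing about half the activity in 25 minutes or so is plausible for this enzyme in conditioned medium, although your own curve is the better guide. Keep stocks cold before use, but retain the 37°C incubation, because ANGPTL3 inhibits poorly at lower temperatures.

Report the additional loss as ANGPTL3 inhibition, stating the protein concentration, incubation time and temperature. No further control arm is needed.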